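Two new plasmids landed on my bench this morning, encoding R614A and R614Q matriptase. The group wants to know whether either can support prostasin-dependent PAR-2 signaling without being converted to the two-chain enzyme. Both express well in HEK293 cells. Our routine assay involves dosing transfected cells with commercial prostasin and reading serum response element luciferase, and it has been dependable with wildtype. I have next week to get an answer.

The decision that matters is how I supply prostasin. Our soluble preparation could give a convincing wildtype response and a false negative for an uncleavable mutant. With active prostasin coexpressed on the membrane, R614Q should perform about as well as wildtype.

I'll seed 250,000 cells per coated well in 24-well plates. A day later, I'll transfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, with 50 ng of firefly reporter and 20 ng of Renilla. Medium changes follow at 18 and 48 hours, then overnight serum starvation and the reading.

Every matriptase condition, including S805A and none, gets paired with active prostasin, S238A prostasin and empty vector. Induction is firefly/Renilla divided by the no-matriptase value for that pairing. Dead enzymes and single proteases should sit near baseline. If R614Q fails, I'll troubleshoot before interpreting R614A, and I'll confirm modest signals by tagged PAR-2 release.

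Sharing a membrane is only the likely explanation, since dose and exposure also differ and the evidence covers one overexpressed mutant. A response also won't tell me which protease cuts PAR-2.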